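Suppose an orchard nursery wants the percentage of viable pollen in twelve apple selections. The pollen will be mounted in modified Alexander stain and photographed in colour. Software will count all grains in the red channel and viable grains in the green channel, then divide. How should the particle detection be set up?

Each count is simply the number of objects that pass a threshold and a size filter in that channel. With V viable and A aborted grains, red should return V + A and green should return V. If B other objects pass in green alone, the ratio becomes (V + B)/(V + A), too high by B/(V + A).

Small fuchsin-stained blobs register this way in grapevine pollen. In apple, they are a risk to check.

The denominator needs a minimum area low enough to retain aborted grains. The numerator only needs to retain viable grains, so copying the red minimum into green may let B grow needlessly. Measure grains and any blobs across the selections, keep the red minimum low, and place the green one just below the smallest viable grain.

Then count a few images per selection, including any rich in blobs, at both green minima. Inspect the excluded objects and compare with hand counts within each selection. Keep the higher cutoff if it improves agreement without losing viable grains, and lower it if any are lost. Use one cutoff if nothing changes and both match. Hand-count samples whose blobs cannot be separated by size.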